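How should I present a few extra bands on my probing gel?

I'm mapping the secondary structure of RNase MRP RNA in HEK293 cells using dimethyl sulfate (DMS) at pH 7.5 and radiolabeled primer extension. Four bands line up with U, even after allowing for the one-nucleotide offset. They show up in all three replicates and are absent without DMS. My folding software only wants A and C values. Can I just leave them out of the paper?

Leave them out of the folding input, but show them, distinctly marked, in the published profile. They could be pseudouridines, which look like U by sequencing yet seem to give DMS stops more readily. Dropping them loses that lead, and calling them odd folding claims too much. The idea has only slim support and results differ among labs, so check it yourself.

Search the known modification sites, then do CMCT mapping. Give roughly 30 micrograms of total RNA (no DMS) 10 minutes at 37 °C with 0.17 M CMCT in denaturing urea-bicine-EDTA, around pH 9. After precipitation, give it four hours at 37 °C in 50 mM sodium carbonate plus 2 mM EDTA, pH 10.4. This clears the reagent from G and U while pseudouridine stays tagged. Run primer extension next to a minus-CMCT lane, skipping positions with strong natural stops.

Any of your four that gives a CMCT-dependent stop is probably an accessible pseudouridine. If you can't run the assay, write "possible pseudouridines, or uridines in an unusual local environment."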